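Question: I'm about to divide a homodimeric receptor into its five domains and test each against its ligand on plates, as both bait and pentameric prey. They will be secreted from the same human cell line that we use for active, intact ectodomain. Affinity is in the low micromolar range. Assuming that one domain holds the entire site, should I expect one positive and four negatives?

Best answer: Many would ask about unsuitable glycosylation, but your host already makes active receptor. The less obvious assumption is that a subunit's fragment will register just because it contains the site. Detection can also depend on how molecules are grouped, which fragmentation may change. Pentamerising your domains need not rebuild the dimer, so you could get five negatives and abandon a correct hypothesis.

Nobody can give you the odds. It is known, though, that a domain can be blank in both orientations while retaining roughly normal affinity by surface plasmon resonance (SPR), possibly through pairing on the chip or the lack of washing.

Plan SPR for all five, however the wells look, before making any forced dimers. Immobilise biotinylated domains and ectodomain in matching molar amounts beside a tag-only surface. Titrate newly gel-filtered monomeric ligand over a hundredfold range centred on the intact KD, and look for a domain with specific, saturable binding of similar strength.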